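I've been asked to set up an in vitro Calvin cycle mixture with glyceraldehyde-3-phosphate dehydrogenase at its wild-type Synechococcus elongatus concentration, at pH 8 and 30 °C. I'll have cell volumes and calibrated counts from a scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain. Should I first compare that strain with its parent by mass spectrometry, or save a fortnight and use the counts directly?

The recipe would copy a concentration from cells altered to make it measurable. An added domain can change a protein's steady-state level, and then even a perfect count describes only the altered cells.

For this tag in S. elongatus, the known tendency is downward, by roughly half, perhaps through degradation. It rests on few proteins, but they include Calvin cycle enzymes. I could add half the proper dose and then conclude that this step limits the cycle.

I'll spend the fortnight. I need about four matched cultures of each strain, with whole-cell lysates compared on peptides common to both forms. I'll normalize to the bulk proteome, since binding partners can fall along with a tagged enzyme. Pilot mixtures can use twice the imaged concentration, and the final ones will use that imaged concentration divided by the measured tagged-to-parent ratio.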